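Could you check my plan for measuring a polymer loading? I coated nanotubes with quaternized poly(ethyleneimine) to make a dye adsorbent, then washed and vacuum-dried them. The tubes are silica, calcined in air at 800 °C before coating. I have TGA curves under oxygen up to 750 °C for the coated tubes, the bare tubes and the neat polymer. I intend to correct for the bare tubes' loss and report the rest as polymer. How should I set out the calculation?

Your plan is sound. Blank-corrected TGA becomes misleading when the support itself can burn. Oxidized carbon nanotubes appear to burn along with a polyamine coating at temperatures they would survive alone, so their carbon gets counted as polymer and nitrogen analysis is needed. Your tubes are calcined silica, which cannot burn, so use the curves you have.

1. Normalize each curve to its dry mass, taken after the water has left and before the polymer starts to decompose. Quaternized polymers pick up moisture readily.
2. Choose one end temperature at which the coated sample and the neat polymer have both levelled off.
3. Read the percentage loss, L, between those points for all three materials.
4. Calculate polymer wt% = 100 × (L_coated − L_bare)/(L_polymer − L_bare). This allows for the small loss from the silica and for any residue the polymer leaves.
5. Take the silica content as the remainder.

Repeat the coated run on fresh portions, and report the mean and spread along with the temperature window.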